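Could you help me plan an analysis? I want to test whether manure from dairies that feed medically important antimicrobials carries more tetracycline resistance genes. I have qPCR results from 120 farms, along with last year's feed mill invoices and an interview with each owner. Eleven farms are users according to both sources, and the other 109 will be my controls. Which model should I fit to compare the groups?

Verify your controls before fitting anything. Veterinarians sell premixes that bypass mills, and owners can omit these in interviews, so eleven is a minimum. Possibly half of the real users are among your controls, which could blur a true difference. That proportion is poorly established, and only farm-level records can show which farms to move.

First, get sales records and every prescription valid last year, including handwritten ones, from all practices serving the 120 farms. Ask owners specifically about outbreak medication added to feed or milk.

Next, connect each prescription with a mill delivery, a veterinary sale or no purchase, and check for deliveries without prescriptions. Classify a farm as exposed if any source shows a purchase or reported use of these drugs. Flag farms with only unfilled prescriptions separately.

Then regress log gene abundance, normalised to 16S rRNA gene copies, on the revised exposure, adjusting for herd size and other antimicrobial treatments. Because purchases do not prove administration, repeat the analysis without farms whose owners cannot confirm use. Treat apparent controls lacking veterinary records as unverified.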